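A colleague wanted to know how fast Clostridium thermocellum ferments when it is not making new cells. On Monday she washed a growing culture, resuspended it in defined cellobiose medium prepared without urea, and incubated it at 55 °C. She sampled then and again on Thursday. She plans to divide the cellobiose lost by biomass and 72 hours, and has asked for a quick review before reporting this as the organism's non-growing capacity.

That figure will probably be too low. Nitrogen-deprived cells give out after around a day with about half their cellobiose remaining, so her average would include many idle hours. Ammonium-dependent glycolytic enzymes are a suspected cause.

She should repeat the run with normal urea and restricted sulfur. That means no sodium sulfate or sulfide, chlorides replacing other bulk sulfates, and cysteine lowered tenfold to 0.01 g/L, in carefully deoxygenated medium. Cells washed anaerobically and started at OD600 0.6 to 0.7 should double once, and calculations begin where the OD flattens. Complete medium and sugar-free, low-sulfur medium provide growth and glycogen controls.

She also needs frequent samples, analyzed for cellobiose, glucose, lactate, acetate and ethanol. Her rates and yields should rest on cellobiose actually fermented, meaning moles lost minus half the moles of glucose released. Each interval needs its own rate, because activity drops steeply at 55 °C.

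As the recipe is only lightly tested, she should verify continued fermentation after the first day and label the results as sulfur-limited.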